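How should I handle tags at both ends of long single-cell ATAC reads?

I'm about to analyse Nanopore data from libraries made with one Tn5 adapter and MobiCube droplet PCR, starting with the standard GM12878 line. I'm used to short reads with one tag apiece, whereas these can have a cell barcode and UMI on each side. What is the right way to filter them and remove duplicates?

Expect the same UMI on both sides in roughly 80% of your dual-barcode reads. That looks impossible for random tags, but it is normal in these libraries, and filtering it out throws away about half of what you could use.

Drop reads with no whitelisted barcode, with conflicting barcodes, or with an insert followed by its reverse complement. Keep reads that align once, whether the UMIs agree, disagree or appear on only one side. Then remove duplicates by cell barcode and mapping position, for instance with umi_tools dedup --per-cell --ignore-umi.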